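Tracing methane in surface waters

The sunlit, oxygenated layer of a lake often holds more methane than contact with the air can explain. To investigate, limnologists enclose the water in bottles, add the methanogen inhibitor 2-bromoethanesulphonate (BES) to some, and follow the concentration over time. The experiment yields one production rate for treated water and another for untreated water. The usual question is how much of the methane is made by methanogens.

Simple subtraction assumes that BES does nothing except inhibit. Yet it can also stimulate production, occasionally to many times the control rate, in water showing no methanogen activity. The full balance is:

control rate − BES rate = eM − S

Here M is methanogenic production, e is the fraction blocked, and S is additional net production caused by BES through other processes. Since S can exceed the whole control rate, a difference of zero places no upper bound on M. Neither extra replicates nor proof of inhibition removes this ambiguity.

Attribution requires a separate measurement. Collect cells when the incubation begins and ends, above all from untreated bottles, and quantify mcrA and methanogen 16S rRNA genes and transcripts. If sensitive assays detect none, methanogens probably contribute little. If the markers are expressed and BES lowers the rate, they probably contribute, although the amount remains open. With rates alone, state only the net response.

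Photosynthetic bacteria may cause the stimulation, but the evidence is limited and correlational. Its strength varies, so repeat on several dates and avoid fixed corrections. These conclusions do not extend to anoxic sediments.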